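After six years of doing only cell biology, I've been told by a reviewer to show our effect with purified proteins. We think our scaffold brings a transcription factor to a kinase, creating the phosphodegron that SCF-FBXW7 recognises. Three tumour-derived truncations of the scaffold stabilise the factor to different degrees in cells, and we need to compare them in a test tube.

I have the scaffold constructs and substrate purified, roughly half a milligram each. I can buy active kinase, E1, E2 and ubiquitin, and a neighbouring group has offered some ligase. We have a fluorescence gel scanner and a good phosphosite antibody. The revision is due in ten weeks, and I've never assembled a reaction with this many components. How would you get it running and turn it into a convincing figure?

Build it in two stages, comparing truncations mainly at phosphorylation, where your scaffold should act.

1. In weeks 1 to 3, blot phosphorylation time courses at 30 °C using 10 nM kinase, 0.5 µM substrate, 1 mM ATP and 10 mM MgCl2. Titrate scaffold from 0 to 3 µM, since excess can inhibit. GSK3 usually needs primed substrate.
2. Meanwhile, establish ubiquitylation of fully phosphorylated, fluorescently labelled substrate with 100 nM E1, 0.5 µM each UBE2D3 and CDC34, 100 nM SCF-FBXW7 (request it neddylated), 50 µM ubiquitin and MgATP.
3. By week 7, combine the stages, including controls omitting scaffold, kinase or ligase, plus a phosphosite mutant (start making it now). If much substrate is ubiquitylated without scaffold, truncations can look alike. Less kinase, earlier sampling or partial kinase inhibition may separate them. Pilot with and without full-length scaffold, then use the condition giving the greatest measurable fold stimulation for every construct.

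Show initial phosphorylation rates from three independent experiments beside ubiquitylation gels and cellular stability. If ubiquitylation stalls, show phosphorylation-dependent FBXW7 binding.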